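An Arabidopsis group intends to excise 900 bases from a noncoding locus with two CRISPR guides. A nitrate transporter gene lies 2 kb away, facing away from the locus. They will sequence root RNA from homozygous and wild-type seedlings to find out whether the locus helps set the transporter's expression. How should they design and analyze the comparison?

Consider what produces a read. Polymerase starts at a promoter, annotated or otherwise, and continues until it terminates. The RNA is fragmented, and software credits each fragment to the gene it overlaps. The resulting total says nothing about where transcription started.

It follows that a deletion which lengthens another transcript could alter the transporter's count without revealing any normal regulation. Such lengthening occurs in mouse embryos with a two-exon Hotair deletion, where an RNA reaches the divergent gene Hoxc11, probably because its promoter survives while its termination signals do not. In Arabidopsis this is a risk to test, and the test follows from the same reasoning.

First, an incoming transcript must occupy the intervening DNA on a particular strand. Make stranded root libraries and plot unique alignments through both flanking genes in each genotype. This is the most informative step. Deplete rRNA, because polyA selection may lose extensions, and match age, growth conditions, root harvesting and linked background.

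Second, the RNAs most likely to lengthen are those that lose their ends. Map starts and stops on both wild-type strands, including faint signals, and flag those running from retained DNA into the 900 bases and stopping there. See whether their mutant coverage dies away before the transporter.

Third, deleted DNA necessarily loses reads, so only shared sequence allows a fair comparison. Compare normalized, stranded counts in retained windows between each breakpoint and its neighbor.

Fourth, adjacent reads need not come from one molecule. Assemble the mutant reads de novo, then use strand-specific RT-PCR or long reads to connect the deletion junction to the transporter.

If a sensitive analysis reveals no extension, set readthrough aside as unlikely. If one arrives at the gene, regard it as a candidate cause and describe the expression change as belonging to this allele, with the locus's function still open. Then try inserting a terminator and ask whether the extension and the change vanish together.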